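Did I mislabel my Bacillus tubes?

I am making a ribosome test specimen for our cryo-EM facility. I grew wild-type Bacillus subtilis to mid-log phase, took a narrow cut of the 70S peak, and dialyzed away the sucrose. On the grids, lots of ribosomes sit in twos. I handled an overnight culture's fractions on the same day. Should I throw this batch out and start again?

Your labels may be fine, and a repeat could look the same. B. subtilis makes long-form hibernation promoting factor (HPF), which is a dimer. One ribosome can carry it through the gradient at 70S and probably use the free binding domain to grab a vacant ribosome afterward. Neither an early harvest nor a narrow cut guarantees monomers on the grid.

Tally pairs (D) and singles (M) in several micrographs. The proportion of imaged ribosomes that are paired is 2D/(2D+M). Then look for a consistent 30S–30S contact, allowing some rotation, to distinguish 100S dimers from crowding.

This behavior has not been established across species, so test your batch. Put the dialyzed sample back on a gradient and blot for HPF. A fresh 100S peak means that dimers exist in the tube, although it does not show that they existed in the growing cells.

If your test specimen must be free of these dimers, make it from a strain missing HPF or its C-terminal dimerization domain.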